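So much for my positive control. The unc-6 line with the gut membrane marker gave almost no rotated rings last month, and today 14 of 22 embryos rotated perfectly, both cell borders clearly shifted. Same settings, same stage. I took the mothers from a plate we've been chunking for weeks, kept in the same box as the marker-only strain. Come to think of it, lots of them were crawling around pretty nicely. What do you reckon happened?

Most likely the marker-only strain got onto your unc-6 plate and is taking over. Strong unc-6 mutants are obviously uncoordinated, so those good crawlers are the giveaway. Chunking favours the fitter worms, and both strains glow alike.

Compare the plate with the marker-only stock under the dissecting scope today, then do the following:

- Single six to ten clearly Unc L4s and keep only lines whose progeny are all Unc and carry the marker. Picking L4s avoids animals that have already mated.
- Score embryos from Unc and normally moving mothers separately. Rotation mainly in the good crawlers' embryos would confirm a mixed stock.
- Genotype the recovered line for your allele. If no Uncs remain, thaw a fresh stock, or reorder the mutant and recross.

Genotype a few good crawlers too. A wild-type allele points to contamination or a mislabelled plate, whereas homozygous mutants that move well would suggest a suppressor, which is much less likely. Thawing fixes either.

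Set today's 14 of 22 aside, repeat any comparison that relied on it, and check which other sessions used this plate. From now on, maintain the line by picking Uncs, keep it in a separate box and watch each mother move before you cut her. Freeze the clean line as soon as you have it.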